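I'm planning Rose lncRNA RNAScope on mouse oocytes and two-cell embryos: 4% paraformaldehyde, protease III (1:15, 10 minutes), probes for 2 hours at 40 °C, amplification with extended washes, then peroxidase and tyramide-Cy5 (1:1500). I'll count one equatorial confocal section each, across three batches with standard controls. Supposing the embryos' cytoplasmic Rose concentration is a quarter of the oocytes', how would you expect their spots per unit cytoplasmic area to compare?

RNAScope builds its amplifier only where two probes bind side by side, so each resolved spot represents roughly one transcript. Could reagents stick inside these large cells and add false spots? A lone stuck probe won't amplify, the extended washes clear loose reagent, and your standard negative control would reveal any remainder, so I'd expect little effect on the ratio. With the same optical section thickness, spots per area track molecules per volume. Dividing by cytoplasmic area also takes care of the smaller blastomeres. So, with spots individually resolved, I'd expect the embryos to show about a quarter of the oocytes' density, say 5 spots where an equal area of oocyte has 20.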